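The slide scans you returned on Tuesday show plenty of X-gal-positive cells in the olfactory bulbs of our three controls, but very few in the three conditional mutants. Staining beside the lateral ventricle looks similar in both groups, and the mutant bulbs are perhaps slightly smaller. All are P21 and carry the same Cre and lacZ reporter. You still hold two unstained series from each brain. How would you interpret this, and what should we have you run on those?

My best bet is that mutant neuroblasts are made but fail to reach the bulb along the rostral migratory stream. Similar periventricular staining suggests that Cre and the reporter work in both groups, and smaller bulbs would fit a real shortage of interneurons. However, X-gal also marks any recombined ependymal cells and astrocytes, so it does not establish normal neuron production. Reduced production and poor survival are the next possibilities.

I would have us proceed in this order:

1. Review the existing scans at matched levels from ventricle to bulb. A thickened caudal stream that tapers early, or blue cells straying into adjacent tissue, favors a migration defect. We should also measure bulb and granule cell layer areas, which costs no tissue.

2. Stain the first series for beta-galactosidase, doublecortin and Ki67, with DAPI. Labeled neuroblasts accumulating near the ventricle or in the proximal stream would support failed migration. Fewer Ki67-positive cells and a uniformly thin stream would indicate reduced production. Plentiful doublecortin-positive, reporter-negative cells in the bulb would suggest that cells escaping recombination are compensating, or that reporter expression is being lost.

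3. Stain the second for beta-galactosidase, cleaved caspase-3 and GFAP, with DAPI. Excess apoptosis in the stream or bulb would support poor survival, while GFAP shows gliosis or disorganized astrocytes along the route. Dying cells are cleared quickly, so a negative result does not exclude earlier loss, and stalled cells may die secondarily.

Have us test the beta-galactosidase antibody on one or two control sections first, and hold the second series until the first is read. If detection is weak, we can use X-gal followed by chromogenic staining for the key marker. Counts should be blinded, with each mouse as one replicate, and three per group will reveal only large effects.

If the result remains ambiguous, give a new cohort BrdU at 50 mg/kg and collect at two hours, seven days and four weeks to separate production, arrival and survival.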